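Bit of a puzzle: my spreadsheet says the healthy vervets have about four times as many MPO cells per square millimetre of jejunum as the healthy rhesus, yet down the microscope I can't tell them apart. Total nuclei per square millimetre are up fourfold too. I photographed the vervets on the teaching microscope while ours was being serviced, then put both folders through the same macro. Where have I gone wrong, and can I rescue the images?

This is almost certainly a scale error, and the images should be recoverable. Your macro probably applied your usual microscope's pixel size to both folders. If each teaching microscope pixel covers twice the distance, through a different objective, camera adapter or binning, the area is underestimated fourfold and every density rises fourfold. The matching rise in total nuclei is the giveaway.

1. Confirm it by measuring a few enterocyte nuclei in pixels in each set. I would expect the vervet nuclei to be about half as wide.
2. Photograph a stage micrometer on the teaching microscope with the same objective, adapter and capture resolution you used before. Divide the known distance by its length in pixels to get microns per pixel. A haemocytometer grid also works. Check your own microscope too.
3. Apply the correct scale to copies of each folder. In Fiji, use Set Scale with Global unticked, and check the macro for a hard-coded scale or field area that would override it.
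4. Rerun the analysis rather than dividing by four, because the size filters may have dropped small cells or accepted merged ones. Set size limits in square microns, and adjust any blur or background radii given in pixels.
5. Compare the output with manual counts in about five fields per species. The teaching microscope's lighting and white balance may also have shifted what passes your MPO threshold.

If that setup has since changed, find two clear landmarks in a vervet image and measure the distance between them on the same slide using your own calibrated microscope. That gives you the scale for all images taken with those settings.

In the meantime, MPO cells per 1,000 nuclei is independent of the area calibration, and should already show the similarity you see by eye. If the vervet images prove too coarse to separate touching nuclei, rephotograph both species in one session. I would do that for publication anyway, since species and microscope are currently confounded.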